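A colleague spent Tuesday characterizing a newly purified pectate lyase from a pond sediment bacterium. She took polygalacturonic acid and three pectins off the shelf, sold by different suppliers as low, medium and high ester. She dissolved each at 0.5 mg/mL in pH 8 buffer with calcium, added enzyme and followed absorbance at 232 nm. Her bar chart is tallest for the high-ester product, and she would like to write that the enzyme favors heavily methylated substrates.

Those four bottles have unknown chain lengths. Size can predict lyase activity better than methylation does, so her tallest bar may simply mark the most fragmented product. She should measure methylation and run size-exclusion chromatography, then find similarly long pectins near 0, 55 and 80% methylation. Next, she should assay each from 0.01 to 2 mg/mL, fit v = Vmax·S/(Km + S), and compare Km and Vmax/Km. Methylation often affects Km far more than Vmax, so a lead at one concentration can vanish or reverse at another. Her claim should wait for those curves.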